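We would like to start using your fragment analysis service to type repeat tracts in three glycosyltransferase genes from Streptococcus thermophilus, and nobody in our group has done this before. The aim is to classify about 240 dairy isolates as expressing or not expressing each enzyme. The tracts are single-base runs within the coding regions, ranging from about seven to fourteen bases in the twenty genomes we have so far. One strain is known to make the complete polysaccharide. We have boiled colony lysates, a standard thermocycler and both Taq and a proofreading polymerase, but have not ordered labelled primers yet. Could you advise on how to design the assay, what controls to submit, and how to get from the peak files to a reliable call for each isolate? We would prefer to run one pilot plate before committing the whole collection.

Design 120 to 250 bp amplicons in conserved flanks, with a different dye per gene, checking compatibility with our size standard before ordering. Test unlabelled primers first. Use the proofreading polymerase, which limits stutter and A addition, with 1 µl of tenfold diluted lysate and 25 to 28 cycles.

For the pilot, submit about 20 isolates in duplicate, favouring sequenced strains spanning the tract lengths, plus your polysaccharide producer and blanks. Sanger sequence one example of each length, because apparent sizes are offset.

In Peak Scanner or GeneMapper, bin the main peaks against those controls and translate each allele to assign frame. Restreak and sequence mixed or ambiguous isolates, especially those with long tracts. Report your producer's in-frame lengths as predicted ON and frameshifts as predicted OFF. Other in-frame lengths add or remove amino acids, which can sometimes inactivate an enzyme. Leave each unresolved until you have checked the polysaccharide in several isolates carrying it, ideally with the other two genes ON.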